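A yeast geneticist might assume that cells living on two overlapping halves of an essential gene must keep both plasmids, even in rich medium. However, full-length protein can return overnight, probably because recombination rebuilds the gene and the faster revertants spread. The strain's defects then look mild.

Slow-growing mycobacteria normally need the ESX-5 secretion system, unless their outer membrane leaks. Isolating mutants therefore picks out cells with unrelated envelope defects. In both cases, demanding growth from handicapped cells recovers those that have found a way around the handicap.

Consider a worked case.

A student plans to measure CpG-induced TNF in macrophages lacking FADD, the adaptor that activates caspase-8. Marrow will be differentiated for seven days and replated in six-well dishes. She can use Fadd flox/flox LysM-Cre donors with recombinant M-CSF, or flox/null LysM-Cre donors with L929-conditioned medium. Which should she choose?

This plan likewise expands cells while removing something they may need, so survival could decide what is assayed. Progenitors escaping Cre would be the counterparts of the revertants, and would make FADD seem unimportant. Unlike the plasmids, however, the deletion has no marker by which to hold it in place.

The first option is the better starting point, on evidence from caspase-8. Casp8 flox/null marrow in L929 medium can fail to yield deleted macrophages, perhaps because one excision kills progenitors early. Flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF can succeed without necroptosis being blocked. Experience differs between laboratories, and neither change is proven alone. She should try that whole combination for Fadd, compare yield with Cre-negative littermates, and verify deletion in the differentiated cells by PCR and immunoblot.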